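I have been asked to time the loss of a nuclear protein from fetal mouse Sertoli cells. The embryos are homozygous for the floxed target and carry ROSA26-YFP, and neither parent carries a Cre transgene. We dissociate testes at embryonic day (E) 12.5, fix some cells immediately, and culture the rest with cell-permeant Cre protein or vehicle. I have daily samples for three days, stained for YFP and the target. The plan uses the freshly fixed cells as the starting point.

Do I need anything earlier? I would with AMH-Cre. Although cited at E14–15, it can label essentially all Sertoli cells by E12.5, with protein gone about a day later. Published dates are only upper bounds, and labs' results are mixed, so anyone documenting its onset must check before E12.5.

These embryos have no Cre, however. The cells first meet it when I add it, so E12.5 is a valid baseline. I will confirm that the starting cells lack YFP, as usual, and score labeling and protein loss against time since treatment.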